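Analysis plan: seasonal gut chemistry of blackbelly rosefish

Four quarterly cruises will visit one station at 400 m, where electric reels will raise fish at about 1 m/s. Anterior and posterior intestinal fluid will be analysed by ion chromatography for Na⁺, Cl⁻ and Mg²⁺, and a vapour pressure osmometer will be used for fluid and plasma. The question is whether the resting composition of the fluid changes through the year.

**Primary data.** Resting values for each season will come from fish recovered at 6°C. Fish dissected aboard will form a separate comparison group. After this ascent, anterior fluid carries more than three times the Na⁺ found after recovery, with osmolality about half as high again, more Cl⁻ and less Mg²⁺. The difference is in the fluid itself, so precise chromatography cannot remove it.

**Recovery.** We will allow weeks of chilled holding per cruise, change the water daily, and sample at staggered times until values plateau. We expect gut osmolality to match plasma near 330 mOsm. Whether held fish represent wild, feeding fish is unknown, so seasonal contrasts will be described as those of recovered animals.

**Capture test.** Seawater entry is the probable but unconfirmed cause of the deck values. Recovered, equally fasted fish will be sampled either at rest or immediately after a tow reproducing the ascent's duration and warming. Both groups will have a non-absorbed tracer in their water. A fall in Na⁺ and Cl⁻ along the intestine will not substitute for this test, since ordinary absorption could also produce it.

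**Screening.** If towing introduces seawater, we will provisionally flag deck fish whose anterior osmolality is clearly above plasma and calculate:

Seawater fraction = (deck Na⁺ − recovered Na⁺) / (seawater Na⁺ − recovered Na⁺).

The flag has not been validated and the equation assumes simple mixing, so both must agree with the tracer in towed fish before use.

**Decision rule.** If towing has no effect, feeding, pressure and decompression remain candidates, and we will present both seasonal series without naming either as the wild baseline. If towed fish gain tracer and Na⁺ while Mg²⁺ falls, we will classify deck samples as affected by capture and use the recovered series as the baseline.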